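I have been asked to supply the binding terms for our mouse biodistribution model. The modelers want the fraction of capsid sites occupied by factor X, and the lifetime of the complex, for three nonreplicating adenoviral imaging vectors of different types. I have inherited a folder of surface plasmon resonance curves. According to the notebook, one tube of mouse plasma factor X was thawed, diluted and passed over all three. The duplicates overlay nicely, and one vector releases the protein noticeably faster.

Occupancy is C/(C + KD), with C the free factor X concentration, and half-life is ln(2)/koff. Both inherit any error in the curves, and I see no step that dealt with factor Xa. Traces of that protease can accompany plasma-derived factor X and interfere on only some adenovirus types. My fast vector might be real or an artifact, and matching duplicates cannot tell me which.

Could I correct the old constants? No, the interference is a practical observation with no established size or direction. I need new measurements.

I will keep to mouse protein, incubate it with 125 µM GGACK for 30 minutes on ice to block Xa covalently, and dialyze it cold into HEPES-buffered saline containing 1 mM calcium and 0.5 mM magnesium. After checking its concentration and testing for residual activity with a chromogenic substrate, I will rerun all three vectors. The old chip is unsuitable, since any cleavage would be permanent. Mock-treated protein on separate fresh surfaces will show whether treatment mattered.

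The modelers get values only from inhibited runs that fit a global 1:1 model.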